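A result expressed against a control can change because the control did. Yeast geneticists measure DNA repair by dividing colonies from a cut plasmid by colonies from an intact one. In one mutant the intact plasmid can itself fail, probably because it carries chromosome-end repeats. A reduced count flatters repair and could conceal a defect.

Cell biologists likewise divide the phosphate-tagged form of the enzyme AKT by its total amount. Prolonged treatment with some inhibitors can deplete that total, although nobody knows why, and halving it doubles the ratio unaided. Each control was presumed indifferent to the experiment.

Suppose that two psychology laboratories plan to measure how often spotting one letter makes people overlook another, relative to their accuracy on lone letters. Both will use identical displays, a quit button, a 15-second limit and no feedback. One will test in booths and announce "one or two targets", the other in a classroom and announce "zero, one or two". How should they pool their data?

Lone-letter accuracy corresponds to the intact plasmid and total AKT, and wording disturbs it as mutation and drug disturb them. Guaranteed a target, people search until they get one. That raises the baseline but barely touches success on pairs. Because this effect is a shortfall below baseline, the first laboratory should find a larger one, perhaps by two or three times, though evidence on size is thin. The booths might get the blame.

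Unlike a blot, these data offer no substitute control afterwards. Both laboratories should therefore adopt "zero, one or two" before starting, include some empty displays, and allow quitting without a click. They should compare single-target and dual-target accuracy separately across sites before pooling, and keep apart any data collected under the guarantee.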